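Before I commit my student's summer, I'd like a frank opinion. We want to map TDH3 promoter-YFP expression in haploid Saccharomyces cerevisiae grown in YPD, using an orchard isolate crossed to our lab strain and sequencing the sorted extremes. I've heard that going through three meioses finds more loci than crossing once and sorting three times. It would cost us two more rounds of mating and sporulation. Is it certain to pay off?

No, it isn't certain, because results differ between labs and the gain is known from particular crosses. It is still the right default. With this reporter and medium, three meioses reveal considerably more loci than one. Two extra sorts amplify signals and can add small-effect loci, but they don't erase the difference, and they leave linked alleles together.

Have your student sporulate the hybrid to at least 50%, isolate spores and set some aside. Mate the remainder overnight on YPD and repeat through the third meiosis, with no selection on YFP.

Then handle the first- and third-round populations identically. Start with over a million haploids of one mating type, gate the central 80% by size, and collect 100,000 cells per 5% tail of size-corrected fluorescence. Add a random sort to estimate the false discovery rate, sequence, and compare peak counts at the same rate.

Expect the third round to come out clearly ahead. Keep the extra cycles for later crosses if it does, and otherwise give the rest of the summer to re-sorting or replicates.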